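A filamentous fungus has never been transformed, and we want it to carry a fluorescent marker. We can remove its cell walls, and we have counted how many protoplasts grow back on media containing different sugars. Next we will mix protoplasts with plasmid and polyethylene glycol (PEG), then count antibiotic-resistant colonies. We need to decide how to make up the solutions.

Transformants equal protoplasts × fraction surviving PEG × fraction of survivors stably acquiring DNA × fraction of those regenerating. Regrowth counts inform only the last term, so the best regeneration sugar can nearly fail in the transformation solutions.

Therefore, measure the whole product. Cross mannitol, sorbitol and sucrose (200 g/L, in both the Tris-calcium buffer and PEG solution) with 20%, 40% and 60% PEG4000 in triplicate. Keep protoplasts, DNA and plates constant, and choose by transformant count. Vary both together, because a wrong PEG concentration can leave every sugar near zero.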